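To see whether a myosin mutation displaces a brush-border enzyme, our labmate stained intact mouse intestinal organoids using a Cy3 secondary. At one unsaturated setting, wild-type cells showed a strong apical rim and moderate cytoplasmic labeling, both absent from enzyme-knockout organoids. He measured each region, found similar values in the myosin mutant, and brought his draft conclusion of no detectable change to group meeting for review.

Images like these arise because an enzyme accumulates at the apical surface while a smaller amount passes through the cytoplasm. When that traveling pool is undetectable even in wild type, its loss goes unseen, and tyramide amplification is worth trying. His wild-type cytoplasm, however, already carries signal that the knockout shows to be specific, so a substantial drop would have registered. Amplifying would only cost him linearity and sharpness. We agreed that he should keep the Cy3 data and report his conclusion for each region, with its uncertainty.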